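Timing a mouse's hang from an inverted cage lid is meant to measure strength. Yet impaired mice can last as long as healthy ones, probably by staying still and anchoring themselves with hind paws and tail. Filming reveals differences that the stopwatch misses, because different means can earn identical scores.

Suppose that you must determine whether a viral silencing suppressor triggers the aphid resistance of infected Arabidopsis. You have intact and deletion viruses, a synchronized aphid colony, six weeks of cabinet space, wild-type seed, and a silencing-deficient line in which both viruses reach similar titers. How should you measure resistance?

Resistance, too, can be achieved in several ways, and an overall score stays level when one replaces another.

- Hang time corresponds to aphid growth.
- Ordinary gripping corresponds to feeding deterrence.
- Hooking on corresponds to toxicity, which intact virus appears to induce in the mutant host.
- Filming corresponds to recording feeding.

Weights alone could thus hide the suppressor's effect and falsely endorse the host. Equalizing titers can change why aphids grow poorly, although the evidence is narrow.

Run mock, intact and deletion treatments in both genotypes. Weigh at least 24 nymphs each across five days, then measure growth on healthy wild types against transferred mocks. Record 12-hour electrical penetration graphs from separate adults. Read reduced ingestion plus recovery as deterrence, and maintained ingestion without recovery as toxicity. Then ask whether the deletion virus, at restored titer, reproduces normal infection's mechanism.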